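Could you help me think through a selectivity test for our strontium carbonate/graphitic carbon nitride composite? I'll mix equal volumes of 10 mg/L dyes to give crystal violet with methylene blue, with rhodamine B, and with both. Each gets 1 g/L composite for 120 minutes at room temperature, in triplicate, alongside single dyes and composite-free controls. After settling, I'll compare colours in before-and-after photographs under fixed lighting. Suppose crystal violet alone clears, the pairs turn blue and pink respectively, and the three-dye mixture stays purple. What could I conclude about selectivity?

A crystal violet cation starts at 5 mg/L in a pair and about 3.3 mg/L in the three-dye mixture. Once the powder is added, it encounters surfaces for two hours, competing with the other dyes, and can continue binding during settling. If the total dye concentration is 10 mg/L throughout, it faces no greater overall loading in the triple mixture, and each competitor is more dilute than in its pair. A sudden failure to bind there is therefore unlikely.

The molecule also experiences a pH change, because strontium carbonate makes unbuffered water alkaline. Hydroxide can convert crystal violet to its colourless carbinol while it remains in the vessel, and composite-free controls would miss this. At roughly pH 9–10, fading over two hours should be partial at most, whereas complete clearing would need about pH 11 or above. This is probably secondary, but the pH deserves checking. Photocatalytic destruction should be minor under ordinary room light.

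At the photograph, the methylene blue and rhodamine B molecules still in solution absorb red-orange and green light respectively. Together they look purple. The three-dye mixture would thus stay purple even if every crystal violet molecule had left the solution, and fixed lighting does not remove that ambiguity. This is a large effect, since it is exactly the appearance that successful selective removal would produce.

The pairs support qualitative preferential removal of crystal violet over each competitor, although they do not show that the other dyes are untouched. The purple triple mixture is no evidence that selectivity fails, and most likely contains the two remaining dyes, but photographs cannot establish this. Record spectra of centrifuged supernatants and fit all three components, whose peaks lie near 554, 590 and 664 nm. Compare with a methylene blue and rhodamine B mixture at 3.3 mg/L each, and include a pH-matched dye control before attributing the removal to adsorption.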